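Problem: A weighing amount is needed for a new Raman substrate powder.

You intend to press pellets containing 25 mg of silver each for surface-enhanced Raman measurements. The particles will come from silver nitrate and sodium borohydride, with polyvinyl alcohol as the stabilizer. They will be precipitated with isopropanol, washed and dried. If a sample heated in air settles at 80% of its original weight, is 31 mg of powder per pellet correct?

Diagnosis: That result would show only that the powder is at most 80% silver. Borohydride-reduced silver capped with polyvinylpyrrolidone and precipitated with acetone carries sodium borate through repeated washing, and the salt stays behind when the polymer burns. It is not certain that your stabilizer and solvent behave alike. If they do, 31 mg will supply too little silver, however steady the final weight.

Check: Collect an X-ray powder pattern from 4 to 90° 2θ with Cu Kα radiation. Silver's reflections begin near 38°, so search the earlier ones for the sodium borates tincalconite and borax.

If borate is present: Start by trying centrifugation in plain water. Scan again to judge the removal, and check for aggregation and lost particles.

If borate is not seen: Continue to the assay, because polymer and amorphous salt escape diffraction.

Remedy: Digest a known mass of the finished powder in nitric acid and determine silver by atomic absorption or plasma emission. For each pellet, weigh out 25 mg × (powder mass digested ÷ silver mass found).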